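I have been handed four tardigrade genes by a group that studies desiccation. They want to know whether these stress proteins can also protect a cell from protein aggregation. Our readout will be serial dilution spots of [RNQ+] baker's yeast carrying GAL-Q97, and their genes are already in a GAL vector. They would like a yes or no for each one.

Both proteins will switch on together, and Q97 aggregates in nearly all expressing cells within about six hours. If I simply plate from lactate, even Hsp104 might leave only specks, and I could wrongly send back four noes.

So I need an overnight galactose preculture. I'll grow fresh transformants from one stock in selective lactate, move a portion into selective 2% galactose overnight, and spot density-matched tenfold dilutions of both portions on galactose and glucose. A yes means that independent preinduced transformants give filled, even spots where the empty vector fails. I'll also tally colonies from the lactate portion, because a repeated excess over empty vector is evidence of activity.

I don't know that this carries over to tardigrade proteins, and a fast-acting one may not need it. I'll first try both routes with Hsp104 and empty vector. Any positive gets retransformed and checked for Q97 expression. I'll compare soluble and pelleted Rnq1 too, since rescue through seed loss would not show that the protein protects cells that keep the prion.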